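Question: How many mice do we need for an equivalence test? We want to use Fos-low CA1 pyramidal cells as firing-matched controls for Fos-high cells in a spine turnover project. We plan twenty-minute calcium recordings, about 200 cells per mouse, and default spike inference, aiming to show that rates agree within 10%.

Best answer: Your match rests on a derived score in two distinct populations. When something besides the target feeds a score, replication just tightens the interval around a biased value. In learning tasks, for instance, choosing the poorer option counts as exploration, yet after rewards reverse, habit earns the same points however many people you recruit.

Your extra contributor is signal per spike. Fos-induced CA1 cells produce less of it in slices, despite similar kinetics and electrical properties. Default inference probably undercounts them, so your "matched" Fos-high cells may fire more, or in another pattern, and you could credit Fos with an effect of activity.

Calibrate before choosing a sample size. Trigger known spike counts in both groups while imaging, and obtain the high-to-low ratio of integrated signal per spike. If responses are roughly linear, divide your ratio of integrated signal per second by it. Power the test on that corrected ratio, including the calibration's uncertainty across mice.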